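# Rank plasma antibody levels by signal instead of EC50 in bead assays

In bead assays of human plasma against tag-captured viral spike antigens, EC50 ranks antibody levels poorly. Expect weak or no agreement with an independent quantitative assay. Area under the titration curve (AUC) and the signal at a single dilution both agree well, so use one of them. Titration curves can plateau at heights orders of magnitude apart, and even a near-plateau signal ranks samples well.

The likely reason is that EC50 discards plateau height. It marks the midpoint of each sample's own curve, so shrinking the whole curve a hundredfold leaves it unchanged. Unreliable fits to weak or noisy curves could also be responsible, but the advice holds either way. Why the plateaus differ is unknown.

1. Include antigen-free beads in every well to measure nonspecific binding.
2. Titrate a positive plasma pool on every plate to track drift and allow calibration against a reference standard.
3. Dilute samples 1/100. This is a workable choice with near-maximal signal, though it is not established as the best. More concentrated plasma adds noise and risks prozone suppression, in which excess antibody lowers the signal.
4. Report log(antigen-bead signal / empty-bead signal).
5. If you need full curves, run eight fourfold dilutions from 1/25. Subtract the empty-bead signal and calculate AUC over the same log-dilution range for every sample.

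These readouts rank samples, but twice the signal need not mean twice the antibody.

This holds for Luminex assays with anti-His-captured SARS-CoV-2 spike antigens and plasma from infected adults, judged against the Roche Elecsys S test. Check before relying on it with non-spike antigens, directly coupled antigens, other bead platforms, other pathogens or vaccine sera.

In those settings, titrate about 20 weak to strong samples in duplicate and overlay the curves without rescaling them. Then compare EC50, AUC and the single-dilution signal with an independent quantitative assay by Spearman correlation, excluding poor fits and prozone-suppressed points.

EC50 remains appropriate when curves share a plateau and differ mainly by sideways shifts, or when clean fits agree well with the independent assay. If strong samples converge on one bead or detector ceiling, the first thing to try is diluting them further.

By default, measure plasma at 1/100 and rank samples by their signal over empty beads, using AUC whenever you titrate.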